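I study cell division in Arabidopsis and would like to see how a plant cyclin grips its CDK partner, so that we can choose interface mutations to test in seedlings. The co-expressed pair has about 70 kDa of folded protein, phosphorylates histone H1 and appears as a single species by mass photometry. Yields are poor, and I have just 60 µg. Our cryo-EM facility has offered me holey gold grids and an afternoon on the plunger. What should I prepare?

Prepare two samples at 0.4 mg/mL, one plain and one with 200 µM additive peptide mixed in on ice. Order the lysine-rich, 21-residue cryo-EM additive that resembles the start of cyclin B1, because lookalike peptides are untested.

The reason is that relatives of your complex can freeze with nearly every particle showing the same face. Mass photometry cannot warn you of this, and the resulting streaks would obscure your interface side chains. Detergent often demands several times more protein, which you cannot spare, while tilting a single view by 30° recovers only half of Fourier space.

Plunge both samples that afternoon, using 4 µL per grid and a 1–2 second blot. Take 500 or more movies from each through to 3D refinement, then compare angular distributions and directional resolution. Experience with the peptide is narrow, so this comparison is how you learn whether it helps a plant complex.

Request a full collection only once views are widespread and the density is free of streaks. When choosing mutations, remember that stray density in a docking groove could be the additive.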